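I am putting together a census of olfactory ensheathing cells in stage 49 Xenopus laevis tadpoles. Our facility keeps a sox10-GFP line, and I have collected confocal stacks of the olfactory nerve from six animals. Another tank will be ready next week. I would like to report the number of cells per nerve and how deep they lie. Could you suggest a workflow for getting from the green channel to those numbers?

In this nerve, sox10-GFP labels only a few round cells, mostly near the surface, while the fusiform cells that wrap axon bundles show up with vimentin staining. Counting green cells would give you far too few and put them in the wrong place. Anti-GFP enhancement does not recover the rest, so base your census on vimentin in next week's animals.

1. About three days before fixation, electroporate fluorescent dextran into the nose to label the axons.
2. Fix for one hour and cut horizontal slices 300 µm thick.
3. Incubate with vimentin antibody at 1:250 for two nights at 4°C. Use a secondary antibody distinguishable from GFP and dextran, and add a nuclear stain.
4. Image the full thickness of the nerve. Reslice at anterior, middle, and posterior levels, and confirm that vimentin-positive processes surround axon-filled spaces.
5. Count nuclei belonging to fusiform, bipolar, vimentin-positive cells, and measure each one's distance from the surface. Expect roughly 300 per nerve, spread through all depths. Stop at the bulb, where radial glia also stain.
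6. Judge identity by marker, shape, depth, and abundance together. Vimentin may label fibroblasts, so call your cells putative ensheathing cells. Fibronectin staining helps distinguish the few dozen flat, putative fibroblasts encasing the whole nerve.
7. Tally the green cells separately as "sox10-GFP-positive cells," and show an overview, close-ups, and cross-sections. Their identity is unknown. They might be precursors, or the transgene might not follow endogenous Sox10. Surface macrophages also look similar.

The evidence behind these expectations is limited, and findings differ among laboratories. Compare the two channels in your first few nerves before committing the whole tank, and take your working numbers from those stacks.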